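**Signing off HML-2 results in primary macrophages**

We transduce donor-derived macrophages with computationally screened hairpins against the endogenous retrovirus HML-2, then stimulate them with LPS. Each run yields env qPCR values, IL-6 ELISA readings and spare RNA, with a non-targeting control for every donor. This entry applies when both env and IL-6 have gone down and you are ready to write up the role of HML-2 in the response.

1. Add about five expressed retroviral families to the plate, including unrelated ones. Reduced interferon or NF-κB signaling might lower their transcription without any hairpin match. The evidence is preliminary, so check directly.
2. Test hairpins individually, with and without LPS, because effects may differ. Include no-RT wells to detect DNA.
3. Report reference-normalized 2^(−ΔΔCt) against the donor's control, with confidence intervals, because "spared" requires excluding a meaningful decrease.
4. Name every reduced family in your conclusion, because HML-2 may supply only part of the active RNA.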